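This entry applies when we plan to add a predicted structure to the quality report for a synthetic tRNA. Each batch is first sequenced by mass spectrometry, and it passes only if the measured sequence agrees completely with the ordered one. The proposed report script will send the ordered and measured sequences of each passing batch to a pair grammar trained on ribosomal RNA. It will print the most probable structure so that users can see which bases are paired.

Passing quality control guarantees that the two inputs are identical. Although one comes from an instrument, the grammar receives a tRNA aligned to itself, and it will overcall base pairs.

1. Keep the verified sequence as the target, and remove the ordered sequence from the folding input. Using both yields about a fifth more pairs than folding alone, with no net increase in correct ones.

2. Supply a natural homolog of 55–80% identity as the partner. This is the step that improves accuracy, raising sensitivity and positive predictive value (PPV) by about 20 points over the single-sequence grammar.

3. When validating the script on known structures, score only the target and pool the counts. Report sensitivity (correct pairs divided by reference pairs) and PPV (correct pairs divided by predicted pairs). Identical inputs cost roughly 10 points of PPV while leaving sensitivity about the same, so sensitivity alone would pass a worse script.

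4. If the only partner on offer is an exact match, avoid the surplus pairs by printing the single-sequence prediction.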